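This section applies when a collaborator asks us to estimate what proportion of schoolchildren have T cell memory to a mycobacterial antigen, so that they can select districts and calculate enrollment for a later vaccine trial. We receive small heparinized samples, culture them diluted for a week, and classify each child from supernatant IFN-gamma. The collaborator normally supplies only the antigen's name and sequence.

Most people would begin by ordering overlapping peptides from the sequence. These can yield almost no signal in seven-day whole blood, probably through proteolysis, which would understate prevalence and misdirect trial planning.

1. Order recombinant protein, because it appears to last long enough to sustain proliferating cells. This is the decisive step. Reserve peptides for overnight tests or isolated PBMC.
2. Confirm that EU/mg × µg/mL ÷ 1,000 is below about 0.1 EU/mL, because endotoxin could inflate prevalence.
3. Pilot a known antigen in both formats, overnight and for a week, in sensitized and unexposed donors, because the evidence is tentative and inconsistent across laboratories. Peptide responses found only overnight suggest an artifact.
4. Culture 1:10 blood with 5 µg/mL protein for seven days at 37°C in 5% CO₂, so that responding cells can expand.
5. Include medium, mitogen, and known and irrelevant proteins prepared like the candidate, because mitogen alone reveals neither antigen loss nor contamination.
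6. Subtract individual backgrounds and take the cutoff from unexposed donors, so that nonspecific responses are not counted as memory.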